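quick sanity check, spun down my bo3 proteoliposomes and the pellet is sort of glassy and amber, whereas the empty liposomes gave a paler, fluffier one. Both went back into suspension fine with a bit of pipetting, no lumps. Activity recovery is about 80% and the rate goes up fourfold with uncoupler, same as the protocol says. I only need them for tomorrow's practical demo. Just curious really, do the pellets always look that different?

Yes, that difference is normal. The amber colour comes from the haems in bo3, and protein makes the vesicles denser, so they tend to pack into a tighter, glassier pellet. Empty liposomes are barely denser than the buffer and settle more loosely. The exact look varies with the lipids, protein loading and spin.

With 80% recovery and fourfold stimulation by uncoupler, yours are active and well sealed. Keep them on ice or in the fridge overnight, without freezing, and give them a gentle mix before the demo.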